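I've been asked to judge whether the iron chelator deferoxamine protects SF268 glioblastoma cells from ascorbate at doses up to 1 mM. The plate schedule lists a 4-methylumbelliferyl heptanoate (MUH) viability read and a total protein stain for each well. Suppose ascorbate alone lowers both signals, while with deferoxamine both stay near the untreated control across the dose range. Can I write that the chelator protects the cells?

The protein holds up along with the fluorescence, and that is what matters here. MUH reports esterase activity, so a level MUH curve by itself would leave me asking how much cell material was still on the plate.

The case I have in mind is dehydroascorbic acid, the oxidized form of ascorbate. Give glioblastoma cells 4 mM of it for a day and MUH hardly shifts, although protein staining with sulforhodamine B can be down by as much as half or so. The sign of a missed effect is protein falling beyond replicate scatter while fluorescence stays put.

My supposed readings have no such split. Taken as percentages of their own untreated controls, enzyme activity and attached protein are both preserved, including at 1 mM ascorbate. Ascorbate without the chelator lowers both, so there is damage to protect against. The second readout I would have asked for is already on the schedule.

I'll plot the two together and, given those readings, state that deferoxamine protects SF268 cells over this range.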